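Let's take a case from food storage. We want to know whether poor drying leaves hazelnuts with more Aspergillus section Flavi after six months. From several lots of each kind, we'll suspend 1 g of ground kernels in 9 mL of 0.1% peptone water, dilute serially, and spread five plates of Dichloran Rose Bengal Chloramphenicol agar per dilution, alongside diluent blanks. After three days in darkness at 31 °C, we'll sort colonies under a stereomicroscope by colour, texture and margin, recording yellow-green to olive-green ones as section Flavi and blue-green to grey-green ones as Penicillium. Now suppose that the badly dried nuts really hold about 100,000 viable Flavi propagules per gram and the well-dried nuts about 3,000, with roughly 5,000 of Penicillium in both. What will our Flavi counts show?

We are identifying colonies by appearance, so we should ask whether other green moulds could be counted as Flavi. At section level, the distinction is fairly easy. At 31 °C, Flavi grow quickly and form yellow-green, rounded conidial heads, which under the stereomicroscope look quite unlike the blue-green brushes of Penicillium. Separating A. flavus from its close relatives is harder, but we don't need to. Even if we miscounted every Penicillium colony, we would get 105,000 against 8,000 per gram, still a thirteenfold difference.

Assuming we spread 0.1 mL per plate, the badly dried nuts will give about 100 Flavi and five Penicillium colonies at the 1:100 dilution. The well-dried nuts will give about 30 Flavi and up to 50 Penicillium at 1:10. Both are countable on this agar, which restricts colony spread.

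Our counts should therefore come out near 100,000 and 3,000 CFU per gram, allowing for sampling scatter. We will see roughly thirty times more section Flavi, or about 1.5 log units, in the badly dried nuts.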